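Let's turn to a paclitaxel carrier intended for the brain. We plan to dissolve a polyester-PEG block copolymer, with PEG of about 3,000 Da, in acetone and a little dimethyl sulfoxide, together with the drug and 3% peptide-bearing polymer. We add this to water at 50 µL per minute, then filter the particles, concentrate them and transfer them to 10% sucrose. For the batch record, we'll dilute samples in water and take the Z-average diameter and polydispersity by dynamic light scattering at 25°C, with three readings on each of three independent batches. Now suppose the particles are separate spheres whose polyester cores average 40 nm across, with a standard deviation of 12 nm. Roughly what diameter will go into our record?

We might expect 40 nm, but light scattering measures the whole diffusing particle and favors the larger ones. We first add the hydrated PEG layer, roughly 4–5 nm on each side, which brings the average particle to about 49 nm. Scattering at these sizes rises approximately with the sixth power of diameter, so a 70 nm particle counts about as much as eight 50 nm particles. With our 12 nm standard deviation, that weighting adds roughly another 12–17 nm, depending on the distribution's tail. Replicates will simply reproduce this shift. Even without aggregation, we should therefore record a Z-average of roughly 60–70 nm, well above the core diameter.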